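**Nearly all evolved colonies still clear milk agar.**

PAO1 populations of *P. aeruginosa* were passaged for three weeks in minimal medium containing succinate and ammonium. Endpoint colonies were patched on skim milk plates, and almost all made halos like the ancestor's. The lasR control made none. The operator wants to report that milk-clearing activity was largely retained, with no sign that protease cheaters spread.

That reading is sound. Halos overstate cooperation after evolution on protein such as casein, where rpoS mutants clear milk normally while living off their neighbors' secreted aminopeptidase. These cultures grew on succinate and ammonium, which cells take up directly. Growth required no external protein digestion, so even an rpoS mutant would not have been cheating on it, and no additional screen is needed. Divide the halo-positive colonies by the total scored for each population, attach a binomial confidence interval, and report the result as the frequency of milk-clearing isolates.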